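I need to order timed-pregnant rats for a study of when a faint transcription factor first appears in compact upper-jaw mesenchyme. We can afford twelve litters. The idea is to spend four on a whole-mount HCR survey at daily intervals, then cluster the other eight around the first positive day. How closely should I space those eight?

The spacing depends on a survey of unopened specimens, and reagents act only as far in as they get. Lysozyme probably leaves some wall undigested when given to intact Gram-negative bacteria, which would explain why it cleans up envelope preparations better after lysis.

If my probes are similarly excluded, I'll centre eight litters on too late a day. Mouse jaw whole mounts can run a day late, probably from poor access, so I suspect the same in rat.

The survey must use fresh-frozen sections, cut serially at 12–20 µm and fixed on the slide. Extra probe or signal in the trunk wouldn't make whole-mount negatives dependable. Once sections give me a negative day and a positive one, I'll place the remaining litters at six-hour steps across that interval.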